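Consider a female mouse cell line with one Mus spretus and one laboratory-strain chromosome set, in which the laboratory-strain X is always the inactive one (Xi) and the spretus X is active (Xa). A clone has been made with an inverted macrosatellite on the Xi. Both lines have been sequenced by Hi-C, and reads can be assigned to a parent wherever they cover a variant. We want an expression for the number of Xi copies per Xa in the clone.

Each Hi-C pair arises when two DNA ends that were close in the nucleus are ligated and sequenced. The ends lie either on one chromosome (cis) or on different chromosomes (trans). A homolog's count is therefore proportional to n × m × (k + t), where n is copy number, m is the efficiency of mapping and allele assignment, and k and t are the cis and trans ends recovered per copy.

Dividing Xi by Xa gives N × M × B. Here N is the copy ratio we want, M is allelic mapping bias, and B = (k_i + t_i)/(k_a + t_a).

Autosomes reveal M, but they say nothing about B, which is specific to the X. B tends to exceed 1 because the Xi yields extra cis counts, plausibly through its folding. Dividing by a balanced parental line leaves N × B(clone)/B(parent). Structural editing can raise B, so this quotient can still imitate a gain.

Dropping cis pairs removes k and reduces B to t_i/t_a, which appears to be close to 1. The procedure follows from this.

1. Keep deduplicated trans pairs with mapping quality of at least 30 at both ends, excluding Xi–Xa pairs.
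2. Assign each end from its own variants, obtaining laboratory-strain counts L(c) and spretus counts S(c) for each chromosome c.
3. Inspect L(c)/S(c) for every autosome and remove clear outliers. Estimate M = ΣL(c)/ΣS(c) from the rest.
4. Calculate N = [L(X)/S(X)]/M.
5. Compare N with the spread of autosomal ratios divided by M. Expect about 1 for balance, 2 for an extra Xi, 0.5 for an extra Xa and 0 for Xi loss, with mixtures in between.

The assumption that t_i equals t_a has thin support and could fail if compaction or nuclear position affects trans recovery. Test it against genomic DNA or ChIP input. Since N cannot separate 1:1 from 2:2, absolute counts require karyotyping or FISH.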